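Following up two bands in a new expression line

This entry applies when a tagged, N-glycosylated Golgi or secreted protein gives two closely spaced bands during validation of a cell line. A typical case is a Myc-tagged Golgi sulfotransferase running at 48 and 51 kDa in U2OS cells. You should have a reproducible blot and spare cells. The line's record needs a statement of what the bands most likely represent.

1. Lyse with protease inhibitors only, because phosphatase inhibitors would defeat the test.
2. Label four tubes mock, phosphatase, PNGase F, and both. Never omit the last, since a doublet can resist each enzyme yet collapse under the combination. Masking by glycans and poor access to phosphate are possible reasons, and an active enzyme control excludes neither.
3. Denature every aliquot, then add NP-40 to protect the enzymes from SDS.
4. Perform the PNGase F incubation first, so that phosphatase, added next with its cofactors, meets deglycosylated protein. Match all buffers and times to keep lanes comparable.
5. Blot "PNGase F" next to "both," because this comparison reveals what single digests miss. Merging that requires phosphatase suggests phosphorylation, while merging with PNGase F alone indicates N-glycans. Persistence leaves cleavage, O-glycans, alternative starts, and resistant phosphate open.
6. Verify that the merged signal approximates the sum and that inactivated phosphatase fails to merge it, because degradation can imitate collapse.
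7. Record the assignment as provisional until site mutants or mass spectrometry confirm it, as this procedure rests on limited mobility evidence.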